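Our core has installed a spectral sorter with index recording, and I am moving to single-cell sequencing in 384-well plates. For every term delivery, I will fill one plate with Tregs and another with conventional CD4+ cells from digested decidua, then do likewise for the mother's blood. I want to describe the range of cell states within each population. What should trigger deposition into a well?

Index data describe the cells you deposit, so they cannot restore a state your gate rejected. The standard CD127-low criterion would reject some real decidual Tregs on any instrument.

For decidua, send live CD3+ CD4+ cells that are CD25-high and CD26-low to the Treg plate. Fill the other plate from across the CD25-low/intermediate range, keeping a margin between the two. Save CD127, PD-1 and TIGIT purely as index values. Expression profiles suggest that PD-1-high FOXP3-negative cells are conventional effectors, so filtering them out would make that lineage seem misleadingly quiet. For the blood plates, deposit CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.

Experience with CD26 is sparse and uneven across labs. Before buying library reagents, add a FOXP3 and Helios stain to fixed, surface-labelled leftovers from a few deliveries. For both the CD26 and CD127 gates, ask what share of gated cells is double-positive and what share of all double-positive CD4+ cells is captured. Adjust using both answers, verify with small tube sorts, and expect some conventional cells in Treg wells.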